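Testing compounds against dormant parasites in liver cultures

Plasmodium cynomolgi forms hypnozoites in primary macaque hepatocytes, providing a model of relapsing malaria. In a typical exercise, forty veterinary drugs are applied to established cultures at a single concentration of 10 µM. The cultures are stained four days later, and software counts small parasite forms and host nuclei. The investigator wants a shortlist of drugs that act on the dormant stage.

Retest at tenfold and hundredfold lower doses every drug that removes roughly 20% or more of the host nuclei, even if parasite numbers are unchanged. Damaged hypnozoites are counted until cleared, and clearance appears to need healthy hepatocytes. Toxic doses can thus push counts back up, so a shortlist based on low counts may omit selective drugs. Accept those that reproducibly reduce parasites without nuclei loss, and expect most retests to fail. Because this behaviour is known from one P. vivax platform, check it here by plotting both counts against dose.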